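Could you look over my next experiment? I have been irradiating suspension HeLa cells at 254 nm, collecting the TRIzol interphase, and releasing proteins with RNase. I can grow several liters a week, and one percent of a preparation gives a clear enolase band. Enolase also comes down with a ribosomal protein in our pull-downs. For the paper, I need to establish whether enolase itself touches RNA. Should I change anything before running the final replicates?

Keep your UV protocol. The time to change crosslinker is when you are searching for RNA-binding proteins in scarce material, or passing the sample through a second enrichment. UV appears to link only a small share of bound protein, and 0.1% formaldehyde for 10 minutes gives a much better yield in those circumstances.

You already have ample signal, and your question concerns direct contact. Formaldehyde could capture enolase through a neighboring ribosomal protein, leaving that question unanswered. UV links proteins that are touching RNA.

Run three independent cultures at 400 mJ/cm², each with an unirradiated control and a portion processed without RNase. Perform three phase separations, digest the interphase RNA, separate again, and precipitate the organic phase. Load equal fractions and probe for enolase, with hnRNP C as a positive control and histone H3 and actin as negative controls.

If the enolase band depends on both irradiation and RNase while the negative controls stay out, you have good evidence of direct contact. Proceed with the replicates as planned.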